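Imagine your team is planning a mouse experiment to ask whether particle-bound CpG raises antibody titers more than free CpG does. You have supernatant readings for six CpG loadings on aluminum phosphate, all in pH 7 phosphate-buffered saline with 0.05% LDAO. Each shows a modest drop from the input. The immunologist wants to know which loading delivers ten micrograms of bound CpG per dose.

Ordinarily you would fit an isotherm and read off the dose, but that counts all missing CpG as bound. This negative adjuvant should bind little, while 0.05% LDAO can remove CpG from neutral saline, apparently as an invisible precipitate. Aluminum-free controls suffer too.

Findings are few and conflicting, so check first. Process aluminum-free CpG with and without detergent, and take the ratio of supernatant concentrations. If it falls below one beyond error, cut LDAO until recovery is complete, then remeasure and fit. You may find that no loading delivers that dose.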